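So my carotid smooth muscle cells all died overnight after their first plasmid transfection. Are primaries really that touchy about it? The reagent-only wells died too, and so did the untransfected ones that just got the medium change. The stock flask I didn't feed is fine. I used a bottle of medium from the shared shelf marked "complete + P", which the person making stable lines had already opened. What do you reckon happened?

I reckon the "P" is puromycin, and you fed your cells someone's selection medium. Everything that got that bottle died, including the untransfected wells, while the unfed flask is fine, so the transfection isn't the culprit. Primaries can be touchy, but puromycin at the usual 1 to 10 µg/ml can kill non-resistant cells within a day or two.

Ask the person making stable lines what's in it. If "P" only means pen/strep, the bottle could still be contaminated or wrongly made up, so look for cloudiness, an odd colour or microbes in the dead wells. If it's still unclear, feed one spare well from that bottle and another with fresh medium, then compare them the next day. Should both die, check the plate coating and whether the wells are drying out during the change.

Keep that bottle away from your stock flask, and make up your own labelled medium. Then repeat the transfection as planned, at about 70 to 80% confluence with the same controls, changing the medium after four to six hours. If only the transfected wells suffer this time, halve the DNA and reagent.

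It's worth freezing a few vials from the surviving flask when you next split it, and getting "puromycin" written out in full on that bottle if that's what it is.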